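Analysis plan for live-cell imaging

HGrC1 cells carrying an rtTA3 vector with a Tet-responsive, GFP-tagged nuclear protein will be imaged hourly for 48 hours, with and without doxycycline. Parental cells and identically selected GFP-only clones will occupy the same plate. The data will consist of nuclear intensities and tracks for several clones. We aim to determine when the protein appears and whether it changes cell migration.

We expect fluorescence from the first frame, because HGrC1 retains tTA from its immortalization, and tTA drives this promoter without doxycycline. Little further gain is likely, although that inference needs measuring. We will subtract parental background and report baseline intensities alongside treated-to-untreated ratios, since scaling tracks to their first frame would conceal existing expression. Untreated wells will count as uninduced only if their signal is a small fraction of the treated signal. Otherwise, we will omit onset estimates and compare migration with the GFP-only clones under matching treatment.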